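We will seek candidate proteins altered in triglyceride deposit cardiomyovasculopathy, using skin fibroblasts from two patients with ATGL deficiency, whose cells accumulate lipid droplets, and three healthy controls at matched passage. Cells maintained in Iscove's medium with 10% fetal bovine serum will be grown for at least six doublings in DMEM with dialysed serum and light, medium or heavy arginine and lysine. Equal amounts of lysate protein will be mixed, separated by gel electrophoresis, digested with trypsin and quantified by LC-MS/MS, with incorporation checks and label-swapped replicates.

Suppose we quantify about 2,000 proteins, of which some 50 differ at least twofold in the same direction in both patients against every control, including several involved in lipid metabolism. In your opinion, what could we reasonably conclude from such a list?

The natural reading is that these 50 or so proteins, about 2.5% of those quantified, are candidates for alteration in ATGL-deficient fibroblasts. Requiring a twofold change in both patients against every control is a demanding filter, while incorporation checks and label swaps guard against labelling artefacts. The lipid metabolism proteins fit the known defect, although calling that pathway enriched would require comparison with its share of all 2,000 proteins.

One thing that could undo this reading is the switch to dialysed serum. If six doublings in it emptied the patient cells of lipid droplets, the comparison would no longer capture the storage phenotype. That would require the cells to run short of material for making triglyceride and to clear what they already hold. Neither is likely. Dialysis removes small free solutes such as amino acids, but retains lipoproteins and most albumin-bound fatty acids, and DMEM supplies glucose for lipid synthesis. The patient cells also remain genetically deficient in the main enzyme that initiates triglyceride breakdown, so they should keep accumulating droplets as they divide. Controls receive the same medium, so its general effects are shared. Loss of droplets would, in any case, tend to shrink storage-related differences, making it a poor explanation for the ones you found.

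The straightforward reading therefore holds. You could reasonably report a shortlist of proteins whose abundance differs consistently between these patient and control fibroblasts, including plausible participants in, or responses to, triglyceride storage. With five donors, some entries may reflect individual cell line differences, and the list does not itself establish a causal role in heart or vessel disease. That is the normal scope of a discovery screen. Rank the candidates by effect size, peptide support and biological relevance, confirm the best by immunoblotting or targeted mass spectrometry, and see which return towards control levels when ATGL is restored.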